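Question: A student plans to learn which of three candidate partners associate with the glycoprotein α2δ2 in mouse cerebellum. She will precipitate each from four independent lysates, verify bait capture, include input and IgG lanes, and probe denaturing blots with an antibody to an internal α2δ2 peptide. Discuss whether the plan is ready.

Model answer: All her calls depend on one recognition site, across populations that may be chemically different. Altering or covering such a site makes an abundant target seem missing. Malaria parasites in mosquito guts, for example, can become invisible to one antibody after fixation, probably because its site changes shape.

If a partner selects α2δ2 modified near her peptide, she could wrongly exclude it, however strong the input band.

The related α2δ1 gives grounds for suspicion: an internal antibody can detect it with NR2A yet miss it with NR1 and NR2B, possibly through differing glycosylation. It is therefore scored with N-terminal α2 and δ1 antibodies. The best sites on α2δ2 may differ, so she should first obtain antibodies to well-separated epitopes away from likely glycosylation sites, probe every eluate with each, and accept a negative only when all agree.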